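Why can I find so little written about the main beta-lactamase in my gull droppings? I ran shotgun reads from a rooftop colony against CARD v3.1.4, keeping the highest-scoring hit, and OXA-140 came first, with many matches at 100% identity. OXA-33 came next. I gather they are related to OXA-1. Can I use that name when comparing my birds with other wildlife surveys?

Your leading reference is only 705 bp long. In v3.1.4, OXA-140 and the 768 bp OXA-33 are exact fragments of the 831 bp OXA-4, making that your likely gene. Writing OXA-1 would discard this clue, and perfect read matches in shared regions cannot identify alleles.

Verify the containment by aligning the family's references, then combine the duplicate rows. Assemble your reads and compare the complete gene with full-length alleles, including runners-up. If it distinguishes OXA-4, use that name and list the merged labels. Otherwise, report the family with OXA-4 as probable.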